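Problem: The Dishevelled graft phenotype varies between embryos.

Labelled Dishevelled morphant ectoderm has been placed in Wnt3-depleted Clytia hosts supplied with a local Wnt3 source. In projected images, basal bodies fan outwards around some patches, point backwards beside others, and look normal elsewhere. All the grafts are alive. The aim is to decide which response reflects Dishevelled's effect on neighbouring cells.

**Likely cause:** Outward fans may come from incomplete integration, which can create a far-reaching aboral pole without Dishevelled depletion. Projections conceal the telltale bump.

**Remedy:**

1. Collect deep actin stacks without flattening the embryos, and assess side views before polarity.
2. Using ungrafted tissue as the standard, flag protrusions, rosettes and smooth rims surrounded by elongated cells.
3. Tabulate flags for knockdowns and ample matched controls. Infer gene function only from level, unflagged patches.
4. Find atan2(Δy, Δx) from apical centroid to basal body, recording shifts below 1 µm as unpolarised. Summarise circular means and spreads per embryo, inside the patch and on each side.
5. Check whether normal-looking patches lie near the Wnt3 source, which can suppress reversal.

**Reading the outcome:** Both artefacts and core polarity knockdowns reverse aboral neighbours, but the knockdowns spare oral and lateral cells. This distinction rests on little material, and a fan confined to well-integrated morphant grafts could be genuine. Test it in flat clones by injecting morpholino and tracer into one cell at roughly the 16-cell stage.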